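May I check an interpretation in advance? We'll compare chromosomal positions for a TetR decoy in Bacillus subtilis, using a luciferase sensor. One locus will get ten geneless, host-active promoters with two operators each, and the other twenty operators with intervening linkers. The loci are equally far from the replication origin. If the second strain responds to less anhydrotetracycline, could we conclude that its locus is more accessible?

Most people would ask about gene dosage, but equal distance from the origin should even that out. However, you are changing the sites' immediate surroundings along with their address. Local context can alter protein capture by itself, perhaps because starting transcription unsettles binding, and its effect would be indistinguishable from that of position.

Your second locus gets the design I'd suspect of being stronger, so it could appear more accessible even if location is irrelevant.

In E. coli, TetR is sequestered less effectively by operators in intact promoters, geneless ones included, than by as many bare ones. Whether Bacillus follows suit needs testing. Put each array at each locus, and measure midpoint, leak and fold induction, including low inducer doses. If architecture is responsible, the lower midpoint and higher leak should follow the bare array. Claim a position effect only if the same array behaves differently at the two loci.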